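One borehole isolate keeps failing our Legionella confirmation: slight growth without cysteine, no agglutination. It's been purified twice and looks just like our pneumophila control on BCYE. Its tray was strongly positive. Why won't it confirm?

It may well be pneumophila. Some groundwater isolates grow slowly and sparsely without cysteine and also miss both serogroup 1 and 2-14 latex, so the two checks can fail together. How commonly is unclear, so record it as presumptive L. pneumophila and settle it by mip qPCR or MALDI-TOF, with genus PCR and 16S sequencing as fallbacks. If confirmed, report the atypical results too.

It could also be a lookalike, since some other water bacteria turn Legiolert positive, or another Legionella growing on carried-over cysteine. Repeat from a dilute saline suspension onto cysteine-free BCYE, blood agar and lastly BCYE, alongside your control. Passage any faint growth onto cysteine-free agar again. Carryover growth dies out, but both lookalikes and these pneumophila keep going, so don't reject it on that. If the control persists too, suspect the medium.

The tray could also hold pneumophila you didn't pick. Before calling the sample negative, run mip qPCR on liquid from several positive wells, or acid-treat it, plate on GVPC and identify what grows.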